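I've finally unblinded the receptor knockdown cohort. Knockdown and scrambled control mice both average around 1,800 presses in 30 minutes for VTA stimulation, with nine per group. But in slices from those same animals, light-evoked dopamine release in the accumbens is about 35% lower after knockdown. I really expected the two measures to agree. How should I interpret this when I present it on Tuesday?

Present it as reduced evoked release with no detectable change in press rate. The two are compatible, because at one press per second both groups are probably near a ceiling where weaker reinforcement still sustains full responding.

- Avoid saying that reward is unchanged, since you tested one stimulation setting with nine mice per group.
- Acknowledge that the deficit may be smaller in vivo, or offset by compensation.
- Show individual animals, the confidence interval for the group difference, and release plotted against pressing.

Finish with the next test, a frequency sweep in a new cohort, ideally with accumbens photometry. A rightward shift with the same maximum would indicate weaker reinforcement hidden by the ceiling. Overlapping curves despite lower release in vivo would favor compensation. A 1 s lockout after each train might also expose a deficit, since weaker stimulation can fail to sustain pressing across gaps. Setups differ, so pilot the wait in controls.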